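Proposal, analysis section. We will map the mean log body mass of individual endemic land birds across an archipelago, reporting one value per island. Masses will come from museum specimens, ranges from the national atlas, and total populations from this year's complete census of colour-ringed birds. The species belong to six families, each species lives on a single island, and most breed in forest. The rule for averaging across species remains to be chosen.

Review. Range maps paired with whole-species totals made me pause, since a total for a wide area need not describe any one part of it. Sharing it evenly among map cells invents local numbers, and probably lets the wrong contributors control each average. For continental winter birds, the result is often worse than treating all species alike.

For that to happen, however, a population must be divided among mapping units. Yours never is. Each species occupies one island, and the island is your unit, so its census total is its actual abundance in that unit.

Go ahead with conventional weighting by numbers. State that each island's value will be the sum of population times log mass across its endemic species, divided by their combined population.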